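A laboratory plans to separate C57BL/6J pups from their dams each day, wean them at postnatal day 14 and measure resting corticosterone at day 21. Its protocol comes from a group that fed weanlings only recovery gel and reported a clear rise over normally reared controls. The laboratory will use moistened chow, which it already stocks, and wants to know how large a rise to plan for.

Plan for little or none, because the weaning diet can decide whether corticosterone rises at all. Moistened complete chow tends to leave weight and corticosterone near control values. Low-protein, vitamin-free gel alone lowers weight and raises corticosterone, possibly through malnutrition. Even halving the gel effect may therefore promise a difference that does not exist. Evidence is limited, so pilot several litters per diet against normally reared controls. Keep chow and consider behavior or stress reactivity, or match the original gel and describe the model as combined separation and nutritional stress.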